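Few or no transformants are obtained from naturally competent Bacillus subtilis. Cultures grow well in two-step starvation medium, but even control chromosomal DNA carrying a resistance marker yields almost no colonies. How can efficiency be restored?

The likeliest cause is missing the brief competence window. Test a known competent 168 alongside your strain: if only yours fails, suspect the strain.

1. Fix the timing. Follow OD600 and dilute tenfold into prewarmed second medium about 90 minutes after exponential growth ends. Test aliquots 60, 90 and 120 minutes later, shaking 0.5 mL vigorously with 1 µg DNA for 30 minutes at 37 °C.

2. Remake the media. Include magnesium and required supplements (tryptophan for 168), and keep casamino acids low, since excess represses competence.

3. Check selection and DNA. Confirm the donor grows on your plates, prepare fresh DNA, and allow an hour of recovery.

4. Return to frozen stock. For poorly competent backgrounds such as NCIB 3610, use inducible comK or SPP1 transduction.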